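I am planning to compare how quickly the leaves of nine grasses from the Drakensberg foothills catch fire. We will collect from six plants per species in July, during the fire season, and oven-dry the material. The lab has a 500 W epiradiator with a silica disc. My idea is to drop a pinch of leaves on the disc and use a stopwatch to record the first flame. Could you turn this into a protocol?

The main change is to keep the leaves off the disc. Grass leaves dropped straight onto a 500 W epiradiator ignite instantly, so your stopwatch would have no delay to record for any of the nine species. Holding them just above it gives you something to compare.

1. Fix a 2-mm wire mesh 1 cm above the silica. A thermocouple at the empty mesh should read 370–400 °C, with a vertical airflow of 0.1 m/s.
2. Dry the leaves at 70 °C for at least 48 hours and cut them into 2-cm segments.
3. Weigh out 0.2 g for each run, since a smaller pinch may fail to ignite.
4. Replace the stopwatch with video at 25 frames per second. Count the frames from placement on the mesh to first flame, and divide by 25 to get seconds.

Expect delays of roughly one to four seconds, with measurable differences among species. Run all six plants of each species this way, and report the results as leaf ignition delays on the raised mesh.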